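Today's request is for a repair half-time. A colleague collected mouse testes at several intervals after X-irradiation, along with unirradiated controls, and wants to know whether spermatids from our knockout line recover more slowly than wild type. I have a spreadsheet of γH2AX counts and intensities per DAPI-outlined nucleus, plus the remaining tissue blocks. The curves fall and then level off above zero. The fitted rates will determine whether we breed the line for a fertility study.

Before fitting anything, I need to know what the plateau contains. It could be persistent damage, but anti-γH2AX might also label the acrosome pressed against each nucleus. If the stages sampled vary between time points, that contribution would vary too and distort the half-time. Nobody has confirmed this cross-reactivity, and round-spermatid observations conflict between labs, so I'll look before correcting.

Neither routine control helps. Any off-target binding disappears along with an omitted primary, and an antibody can light up sex bodies while binding something else.

I'll recut the blocks and combine γH2AX and DAPI with peanut agglutinin at about 5 µg/mL. Widely spaced fluorophores, sequential channels and single stains will rule out bleed-through. I want confocal stacks at about 0.3 µm spacing, inspected as planes and orthogonal views.

Most important, I'll examine each stage in unirradiated wild type for signal following the acrosomal granule, cap or ridge, particularly VIII and X–XI. Only overlapping stages get the reduced region, which is DAPI minus an acrosome mask expanded by measured blur, more in depth than sideways. The rest keep their full DAPI volume.

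Round cells are positive only with a focus in that region. My provisional cutoff is double the nucleoplasmic background in two planes, to be calibrated on our unirradiated and irradiated samples. Cells I cannot resolve are unscorable. Elongating cells get mean regional intensity minus background, compared at matched steps, since their genuine remodeling signal around steps 9–12 could pass for failed repair.

If masking proves necessary, I'll test my settings by refitting from per-animal values with no mask, the chosen margin and a wider one. I'll also tabulate lost volume and unscorable cells per group. A delay that masking erases may be acrosomal. Before we breed, any remaining delay needs support from an independent antibody and a break assay such as comet. H2AX-null tissue, if available, would reveal nonspecific binding.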